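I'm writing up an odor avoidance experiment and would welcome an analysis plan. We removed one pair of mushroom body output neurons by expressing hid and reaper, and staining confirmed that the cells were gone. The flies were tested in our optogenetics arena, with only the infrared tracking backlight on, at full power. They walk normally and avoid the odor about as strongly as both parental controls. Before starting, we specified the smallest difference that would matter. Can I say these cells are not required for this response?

Calculate the experimental mean minus each parental control mean, and compare the confidence intervals with the margin you specified. Use independent groups of flies as the replicates. If both intervals lie wholly inside that margin, your conclusion is supported. If either extends beyond it, you have not yet excluded a meaningful effect.

A null from this arena would need more work if you had used light to drive an opsin. In that case, a phenotype present at low intensity can disappear at the highest, and you would need several intensities, each with its own controls. Your neurons, however, were removed genetically, and you verified their absence. The backlight only lets the camera see the flies. Dimming it would not change the manipulation, so a brightness series would add nothing to this question.

Go ahead with the usual report, showing the intervals, the staining and the walking data. If the intervals pass, state that the cells are not required for avoidance of this odor under your conditions. As with any permanent ablation, mention that the remaining circuit may have compensated.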